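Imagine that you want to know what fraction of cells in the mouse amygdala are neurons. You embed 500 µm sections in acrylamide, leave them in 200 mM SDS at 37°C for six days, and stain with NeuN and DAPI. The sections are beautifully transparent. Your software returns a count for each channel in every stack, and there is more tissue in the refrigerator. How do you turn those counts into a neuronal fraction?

Before you divide, ask whether a neuron in the middle had a fair chance of being counted. DAPI survives treatment that spoils antibody labeling, so your denominator can hold steady while your numerator shrinks. With this bath, one to two days gives the best labeling. By three it is already shallower, probably because the epitopes suffer. You used six, and transparency told you nothing about that cost.

So go back to the refrigerator. Clear neighboring sections from three mice for one, two and three days, give them all an 18–24 hour stain, and image their whole thickness identically. Segment NeuN plane by plane, subtract the average outside your mask from the average inside, and plot that against depth. Where does the curve fall to half its maximum? You want that point deep, and you want a bright peak, because damaged tissue soaks up less antibody and can fake good penetration.

Findings elsewhere are mixed, which is why you check. Then stain fully under your best condition, confirm that the center labels, and only then divide.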